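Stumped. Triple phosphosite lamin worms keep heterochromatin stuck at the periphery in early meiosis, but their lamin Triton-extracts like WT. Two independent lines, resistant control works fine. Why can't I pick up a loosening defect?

Extraction is probably missing a partial defect. LMN-1's remaining phosphosites may loosen it enough for Triton to strip it without supporting its normal shift from rim to interior. Your resistant control only shows that you can detect strong stabilization.

Measure that shift in unextracted, identically tagged WT, mutant and control gonads. In single equatorial confocal planes, calculate (rim − background)/(interior − background) per nucleus, then divide each gonad's transition zone mean by its mitotic mean. WT should fall below 1, and values nearer 1 in both lines indicate impaired loosening. There's no established cutoff, so compare genotypes directly, with gonads as replicates.

If that's inconclusive, try a quarter, half and all of your usual Triton concentration at a fixed time, then run a short time course at whichever dose leaves about half the WT signal. Process marked WT and mutant gonads on the same slide, about ten each per condition, with an unextracted set alongside. Measure rim intensity row by row from meiotic entry, normalized to the mitotic zone, because scoring the whole transition zone can hide a brief delay. A shifted curve in both lines is your loosening defect.

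If both assays look normal, you may have a separation of function, with these sites controlling chromatin release independently of lamin solubility. Remove the heterochromatin anchor CEC-4, since rescue would support persistent tethering, and see whether the phosphomimetic triple releases chromatin normally or early.

Neither assay measures stiffness. As a fallback, track SUN-1::GFP foci and nuclear deformation live, ideally beside the eight-site mutant, where reduced movement could reveal a constraint that detergent misses.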